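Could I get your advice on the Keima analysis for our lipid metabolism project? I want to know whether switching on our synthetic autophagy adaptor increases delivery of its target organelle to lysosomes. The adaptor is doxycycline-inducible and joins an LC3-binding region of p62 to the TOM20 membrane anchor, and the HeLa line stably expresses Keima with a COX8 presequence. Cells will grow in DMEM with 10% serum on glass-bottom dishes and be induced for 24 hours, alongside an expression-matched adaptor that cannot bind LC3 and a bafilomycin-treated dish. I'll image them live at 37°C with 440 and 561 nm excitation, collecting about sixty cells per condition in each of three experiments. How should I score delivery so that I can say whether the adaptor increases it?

Let's first see whether the reporter watches the organelle that the adaptor targets. The TOM20 anchor puts the adaptor on the mitochondrial outer membrane, and the COX8 presequence puts Keima in the matrix, so engulfment delivers both. The matrix is typically near pH 8 and lysosomes near 4.5 to 5, on either side of Keima's pKa of about 6.5. Depolarization alone would bring the matrix only toward cytosolic pH, around 7.2, well short of a lysosomal signal.

Could doxycycline or crowding of the outer membrane trigger mitophagy? Either might, but our expression-matched mutant, induced the same way, shares both. Could we miss an early burst by looking at 24 hours? Keima resists lysosomal proteases, and roughly one cell division would dilute the accumulated signal without erasing it.

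The adaptor might also cluster mitochondria or change their mass, which would distort puncta counts and raw brightness. A whole-cell ratio could bury a few percent of acidic material under the remaining network. We therefore want the acidic share of each cell's Keima area. That share could also rise through slower clearance of Keima, but we have little reason to expect this from a mitochondrial tether.

So we can confidently use the standard ratiometric score. With fixed, unsaturated acquisition settings, we subtract background, mask pixels positive in either channel and calculate 561/440 for each pixel. We set one high-ratio threshold per experiment from the upper edge of the bafilomycin distribution, where lysosomes are neutralized, and apply it to every condition. Each cell's score is its area above threshold divided by its total Keima area.

Our sixty cells share a dish, so we average them and compare adaptor with mutant across the three paired experiments, reporting the effect and its confidence interval. A consistent increase that bafilomycin abolishes supports saying that the adaptor increases mitochondrial delivery to lysosomes through LC3 binding.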